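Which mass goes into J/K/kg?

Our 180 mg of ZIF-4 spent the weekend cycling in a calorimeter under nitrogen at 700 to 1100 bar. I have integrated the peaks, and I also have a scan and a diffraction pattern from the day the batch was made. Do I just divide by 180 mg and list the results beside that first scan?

Best answer: Characterize the recovered powder first, because it is probably a different material now. Within hours, nitrogen in the pores can lastingly shift the transition by tens of kelvin and deactivate half the mass or more, partly as a dense polymorph. Rescan widely at ambient pressure and use that as your reference. From quantitative diffraction above and below the transition, obtain mass fractions and calculate f = 1 − w(dense) − w(untransformed). Report ΔS per total mass and that value divided by f, which is a lower bound if inactive material goes uncounted.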